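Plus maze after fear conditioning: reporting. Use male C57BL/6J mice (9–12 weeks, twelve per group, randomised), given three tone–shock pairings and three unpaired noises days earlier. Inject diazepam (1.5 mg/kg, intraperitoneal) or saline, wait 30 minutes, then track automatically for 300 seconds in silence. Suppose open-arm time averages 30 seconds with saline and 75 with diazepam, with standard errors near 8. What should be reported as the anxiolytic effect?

Let's put the numbers up first. Saline mice spend 30 of 300 seconds in the open arms, or 10%, and diazepam mice spend 75, or 25%. The difference is 45 seconds, and combining two standard errors of 8 gives about 11 seconds for its standard error, so we have an effect about four times its uncertainty.

Could that be a change in movement rather than anxiety? Sedation usually leaves mice sitting in a closed arm, which would shrink our effect. A few might stall on an open arm, but that would tend to give extreme values and a much wider spread in the treated group, whereas our standard errors are similar. Stimulation could increase entries, but simply moving faster everywhere doesn't multiply the share of time spent in the open by two and a half. That takes a shift in where the animals choose to go. Also, 1.5 mg/kg is within the usual anxiolytic range for mice, with marked sedation generally appearing at higher doses. A motor explanation is therefore unlikely, and our tracking already supplies distance and closed-arm entries to report alongside.

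What about the earlier conditioning? It may have raised baseline anxiety, but both randomised groups had the same history, and no tone is played in the maze. It can't account for the difference between them. It does define our claim: we are measuring anxiety-like behaviour in previously conditioned mice, and have not tested cued fear or reversal of a conditioning effect.

So we report that diazepam at 1.5 mg/kg had an anxiolytic-like effect in fear-conditioned male C57BL/6J mice, increasing open-arm time from 30 ± 8 to 75 ± 8 seconds (mean ± SEM, twelve per group). The effect is 45 seconds, with a 95% confidence interval of roughly 22 to 68 seconds, or 15 percentage points of the session, with p below about 0.001.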